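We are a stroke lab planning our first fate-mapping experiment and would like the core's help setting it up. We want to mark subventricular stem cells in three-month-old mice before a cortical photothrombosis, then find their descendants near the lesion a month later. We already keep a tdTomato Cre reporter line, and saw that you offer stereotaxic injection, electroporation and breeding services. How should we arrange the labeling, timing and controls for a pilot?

I would use the breeding service to cross your reporter to Nestin-CreERT2, label with tamoxifen, and let the drug clear before the stroke. The washout matters most, because reactive cortical astrocytes turn on nestin, and residual tamoxifen would label them as apparent SVZ descendants. Nestin lines differ in leakiness and efficiency, so choose one with documented adult SVZ specificity, and allow five to six months for breeding and aging.

Give tamoxifen in corn oil at 75 to 100 mg/kg intraperitoneally for five days, starting at three months. Wait three to four weeks, induce the stroke, and perfuse 28 days later. Place the lesion in motor cortex above the anterior SVZ and spare the corpus callosum, since distance and depth affect recruitment. Calibrate this in spare mice while the cross matures.

Plan on about six mice each for tamoxifen with stroke and tamoxifen with sham surgery (rose bengal without light), balanced by sex. Add three given oil and a stroke to measure leak, and three given tamoxifen and collected on the day of surgery. That baseline group shows whether the cortex already contained red cells. If you can, collect a few at 7 to 14 days to catch migration.

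Cut 40 µm coronal sections and stain for GFAP, DCX, Olig2 and NeuN, confirming overlap by confocal. Expect mostly astrocytes and undifferentiated cells near the lesion, with few mature neurons. PDGFRβ will identify any labeled pericytes. Keep the olfactory bulbs, where plentiful red neurons confirm successful labeling in each mouse.

To start sooner, inject a GFAP-Cre adenovirus into the contralateral ventricle of your existing reporters two to three weeks before the stroke, which keeps the needle track out of the cortex you will score. This gives better evidence of anatomical origin, but patchier labeling that can include ependyma. I would skip adult electroporation, which mostly labels the ependymal layer and appears to miss the active stem cell lineage, even with a GFAP promoter.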